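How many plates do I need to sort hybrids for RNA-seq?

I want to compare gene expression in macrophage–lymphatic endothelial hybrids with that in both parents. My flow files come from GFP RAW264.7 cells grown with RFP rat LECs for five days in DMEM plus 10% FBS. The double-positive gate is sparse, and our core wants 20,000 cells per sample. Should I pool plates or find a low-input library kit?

Change the medium before you do either. Serum keeps fusion rare, so pooling mostly buys a longer sort, with doublets and other background contaminating a tiny gate. Without serum, something approaching a third of RFP-bearing cells can become double-positive.

Let macrophages and LECs adhere overnight at 1:2.5 in DMEM with 5% FBS. After three rinses in calcium- and magnesium-free DPBS, move them to low-glucose DMEM plus 1% BSA (low-endotoxin, fatty-acid-free), with neither serum nor growth factors. Sort live singlets five days later.

Run one pilot well first, since starvation can cost you LECs. The number of wells per sample is 20,000 divided by the double-positive cells actually recovered from that well. Examine some under the microscope for multiple intact nuclei and both labels spread through the cytoplasm. Otherwise you could be sequencing macrophages that have eaten dead LECs.

Starve the parental monocultures identically and monitor their viability, or your gene list will confuse the response to serum withdrawal with the effects of fusion. Retain a 10% FBS co-culture as the negative control.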